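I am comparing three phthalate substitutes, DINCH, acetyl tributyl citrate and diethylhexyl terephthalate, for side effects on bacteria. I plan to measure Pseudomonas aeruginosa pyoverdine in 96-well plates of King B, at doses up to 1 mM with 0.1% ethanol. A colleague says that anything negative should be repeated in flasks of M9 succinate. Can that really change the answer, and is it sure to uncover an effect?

Yes, it can change the answer. Some plasticizers that do nothing detectable in King B microplates cut pyoverdine by about 20–80% at 1 mM in M9 succinate flasks. That is established for one strain at least. It does not guarantee a hit, because your strain may differ and several plasticizers give no significant reduction in flasks either.

1. Take every plate negative forward at 1 mM, your highest dose.
2. Grow each culture in its own shaken 50 mL Erlenmeyer flask holding 5 mL of M9 succinate. Run replicates, with matched 0.1% ethanol controls. This is the step that matters most. Switching medium within the plate may not suffice, since the effect is reportedly also missing in M9 succinate, apparently in wells. Aeration or better dispersal of oily compounds might account for that, but neither has been shown to.
3. Prepare a cell-free blank for each compound.
4. Read the A580 of the culture, spin out the cells, and read the A405 of the supernatant. Divide blank-corrected A405 by blank-corrected A580, and express the result relative to the ethanol control.
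5. Examine each absorbance separately. Droplets could inflate A580 and imitate inhibition, and clumped cells make that reading unreliable.

If you would like to use plates for later compounds, split one M9 succinate inoculum into triplicate wells and triplicate flasks, with solvent or the top dose. Include 1 mM TXIB, a plasticizer that is active in flasks. Adopt M9 succinate plates only if the flasks show reductions and the plates give a similar treated-to-control ratio for every one. Otherwise, continue with flask retests.

A reduction at 1 mM does not establish activity at lower doses. A substitute that stays negative can be reported as having no detectable effect at 1 mM in shaken M9 succinate flasks. Book shaker space for all three, and label any negatives as plate results until those cultures are read.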